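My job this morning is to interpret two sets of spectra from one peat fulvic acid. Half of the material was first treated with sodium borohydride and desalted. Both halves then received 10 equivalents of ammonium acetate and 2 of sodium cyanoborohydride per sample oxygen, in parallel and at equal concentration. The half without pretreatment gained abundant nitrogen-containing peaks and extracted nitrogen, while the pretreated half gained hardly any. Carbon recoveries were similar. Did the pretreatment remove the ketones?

Sparse labeling would make me suspect excess reagent if the dose were very high or untested for this material, because overdosed organic matter can look unreactive. Here, though, the same moderate dose labeled the other half of the same fulvic acid strongly. Dose does not explain the difference, and I need no further dose series to answer this question. Borohydride reduces ketones and aldehydes to alcohols, which do not take the label. I will report the ordinary conclusion that the pretreatment removed most of the carbonyl groups this reaction can detect.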